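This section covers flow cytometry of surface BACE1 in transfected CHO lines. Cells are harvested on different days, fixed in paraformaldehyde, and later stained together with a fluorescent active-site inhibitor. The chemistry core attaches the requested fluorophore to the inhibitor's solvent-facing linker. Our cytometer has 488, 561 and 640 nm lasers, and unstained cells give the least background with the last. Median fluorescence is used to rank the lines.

1. Request Alexa488 first, because binding matters before background. The dye becomes part of the ligand, and Alexa647 can make it around a hundredfold weaker than this rhodamine does, even on an exposed linker.

2. Compare conjugate and parent potency in one assay with probe-only blanks, because this preference is not established across inhibitors.

3. Pilot 100 to 300 nM on fixed and live cells, since weak probes may stain only live ones. If so, try labeling before fixation.

4. Verify that pretreatment with 2 µM unlabeled inhibitor removes the shift, since nonspecific sticking also raises fluorescence.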